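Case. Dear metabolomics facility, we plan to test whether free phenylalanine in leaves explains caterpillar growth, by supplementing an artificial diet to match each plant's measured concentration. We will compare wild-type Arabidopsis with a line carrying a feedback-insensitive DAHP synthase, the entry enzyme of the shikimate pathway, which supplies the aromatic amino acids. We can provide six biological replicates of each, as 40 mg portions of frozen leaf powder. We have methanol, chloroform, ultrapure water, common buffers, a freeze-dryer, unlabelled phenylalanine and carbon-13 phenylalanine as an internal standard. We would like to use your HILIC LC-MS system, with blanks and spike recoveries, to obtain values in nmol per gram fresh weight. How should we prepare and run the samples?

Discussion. My first thought is a methanol and chloroform extraction followed by ordinary acidic HILIC, but I should consider what this particular powder contains. Deregulating DAHP synthase pushes carbon into the whole pathway, so intermediates may accumulate alongside phenylalanine. I know from plant biochemistry that its main immediate precursor is arogenate, and that acid converts arogenate to phenylalanine without an enzyme, through loss of carbon dioxide and water.

On thawing, enzymes could alter the pool or release phenylalanine from protein, but cold solvent should stop that. Extraction losses and ion suppression are covered by adding the labelled standard at the start. Arogenate, however, follows phenylalanine into the aqueous phase, along with acidic vacuolar sap. Unbuffered extraction, concentration during drying or a formic acid eluent could then create new phenylalanine. Blanks would stay clean and spike recoveries could be perfect, because the extra molecules are real phenylalanine.

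I do not know how much arogenate this line holds, so this is a risk. It would probably inflate the engineered line most, though, and the error would go straight into the diet. I cannot assume caterpillars would make the same conversion, since their midguts are generally alkaline.

I would therefore keep the samples mildly alkaline throughout. Extract each weighed, still frozen portion in cold methanol and water containing ammonium bicarbonate near pH 8 and the carbon-13 standard. Partition with chloroform, skip freeze-drying, dilute the upper phase with the facility's acetonitrile and inject promptly from a cold autosampler. Use an alkali-tolerant HILIC column near pH 9, resolving phenylalanine from arogenate, which could also mimic it by fragmenting in the source. Randomise the twelve samples with the planned blanks and recoveries, calibrate with unlabelled phenylalanine against the label, and divide by fresh weight.

I would also acidify one aliquot of each extract, let it stand and neutralise it before injection. A rise in phenylalanine would reveal an acid-labile precursor pool, while no rise would suggest the risk was small. I am fairly confident that the alkaline values are the ones to match in the diets.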